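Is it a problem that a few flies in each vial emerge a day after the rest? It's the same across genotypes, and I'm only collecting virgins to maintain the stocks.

No, that's completely normal. Eggs are laid over several days and larvae develop at slightly different rates, so emergence from one vial usually spreads over a few days. The late flies are just as good for your stocks, and females tend to come out a little ahead of males anyway.

What matters for virginity is the time since you last cleared the vial. Remove every adult in the morning, then collect within about eight hours at 25 °C, or within about 16 hours if you hold the vials at 18 °C overnight. Pale, newly emerged females with a dark meconium spot in the abdomen are the safest picks. Check for males hiding in the food or on the plug when you clear, and stop collecting by about day 18 after setup at 25 °C so that you don't pick up the next generation.

If a cross really matters, hold the females for three or four days and check that no larvae appear. Eggs alone are fine, since virgins lay unfertilised ones.

You may also be able to save yourself the work. Stable homozygous or balanced stocks only need tipping onto fresh food every two to three weeks at 25 °C, so virgins are necessary only for lines that you have to maintain by crossing.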